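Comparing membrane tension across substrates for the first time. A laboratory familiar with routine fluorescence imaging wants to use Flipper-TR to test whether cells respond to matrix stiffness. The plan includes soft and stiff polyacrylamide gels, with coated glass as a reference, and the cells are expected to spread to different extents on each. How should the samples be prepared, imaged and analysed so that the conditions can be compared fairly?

Compare the same membrane region on every substrate, and treat soft versus stiff gel as the main comparison. Glass differs in chemistry and optics as well as stiffness, so it is only a reference. The main trap is that round and spread cells present different membranes to the microscope, which can shift the lifetime by itself.

Cast gels of about 1 and 30 kPa, roughly 50 to 100 µm thick, on activated coverslips, and verify their stiffness if possible. Couple the same ligand to both, for example fibronectin at 20 to 50 µg/mL using sulfo-SANPAH, and check the coating by immunostaining. Plate sparsely, leave overnight and choose isolated cells. Stain with 1 µM Flipper-TR for 15 minutes, using identical medium and staggered timing, since serum reduces labelling and the probe gradually internalises.

You need a FLIM system with pulsed excitation near 485 nm, typically at 20 MHz, and detection around 575 to 625 nm. Hold the temperature constant and alternate the order of conditions. Use a water objective with enough working distance to reach through the gel, or a dipping objective from above. Take a short stack and use the outline at a consistent height above the substrate, such as 3 µm, which avoids most surface background. Check cell-free stained gels for that background, and leave out fluorescent beads.

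Keep the bottom plane separate. Membrane adhered to glass reads roughly a quarter of a nanosecond lower than free membrane, which could pass for a stiffness response. That offset may be absent on polyacrylamide, so check top against bottom on each substrate.

Mask the plasma membrane, pool its pixels into one decay per cell, and aim for about 100,000 photons. Fit two exponentials with the instrument response and report the longer lifetime consistently. Measure 15 to 20 cells per condition across two gels on at least three days, using days as replicates. Adding 300 mM sucrose should lower the lifetime and confirms responsiveness on each substrate.

Finally, plot lifetime against spread area. If they track together, equal-sized adhesive micropatterns can separate stiffness from spreading. Flipper reports lipid packing, which can also change with composition overnight, so support any firm claim about tension with tether pulling.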